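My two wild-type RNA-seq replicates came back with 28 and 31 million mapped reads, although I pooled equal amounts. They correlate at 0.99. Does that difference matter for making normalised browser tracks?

No, that difference doesn't matter. A gap of about 10% is normal with equal pooling, given small differences in library quantification and clustering, and normalisation takes care of it. There's no need to downsample or sequence more.

To make the tracks:

1. Filter both BAMs the same way, for example keeping uniquely mapped reads.
2. Run deepTools bamCoverage with `--normalizeUsing CPM --binSize 10`. Leave read extension off, since it would fill in introns.
3. If the libraries are stranded, make separate tracks with `--filterRNAstrand forward` and `reverse`. This assumes a dUTP-type library, so check the orientation on a familiar gene.
4. View both replicates on the same y-axis scale, and average them if you want one wild-type track.

If you later add a condition with very different RNA composition, use the reciprocal of each DESeq2 size factor as `--scaleFactor` in place of CPM.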